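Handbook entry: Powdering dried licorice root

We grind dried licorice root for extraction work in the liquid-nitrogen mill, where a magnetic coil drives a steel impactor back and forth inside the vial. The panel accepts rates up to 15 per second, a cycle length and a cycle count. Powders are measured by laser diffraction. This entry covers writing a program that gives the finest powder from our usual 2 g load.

Particle size in this mill can follow a U-shaped curve against rate, so the maximum may give powder about twice as coarse as a middle setting. Extra grinding may never close that gap.

1. Precool for 5 minutes to embrittle the root. Run four 3-minute cycles at 10 per second, cooling for 1 minute between cycles.
2. Repeat with fresh 2 g loads at 8, 12 and 15. This step matters most, because missing the best rate by two can increase size by half.
3. Rank the powders by D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Check D90, the 90th-percentile diameter, because fines can mask coarse fragments.
4. At the winning rate, compare cycles of 1 to 5 minutes. Keep the shortest on the plateau, since further time gains nothing.
5. Confirm that rate and its neighbors with independently milled loads, because one vial can mislead.

The evidence comes from one root in one mill, so compare rates again whenever the material, load or vial changes.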